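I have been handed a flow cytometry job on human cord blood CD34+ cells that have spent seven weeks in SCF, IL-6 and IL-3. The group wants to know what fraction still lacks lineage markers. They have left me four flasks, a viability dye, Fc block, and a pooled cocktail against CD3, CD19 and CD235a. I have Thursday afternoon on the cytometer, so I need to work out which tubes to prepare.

Seven weeks in those cytokines probably means mast cells. They can bind antibodies nonspecifically despite Fc block, apparently through their granules. My usual fluorescence-minus-one (FMO) tube omits the cocktail, so it cannot show that binding, and I would call dim mast cells lineage-positive.

What I need most is a tube with the complete panel, swapping each lineage antibody for a control matched in isotype, fluorochrome and concentration. I will set my boundary above its dim population, starting at the 99.5th percentile.

I will add heparin alongside Fc block to the full stain, FMO and isotype tubes, using the lowest dose that brings isotype staining near the FMO without dimming true positives in uncultured cord blood. One extra isotype tube will go without heparin.

I also want separate channels for FcεRIα and c-Kit, since cultured human mast cells may express little FcεRIα. The evidence I am relying on is qualitative and from mouse cultures, so I will check that the dim events look like mast cells and decline with heparin.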